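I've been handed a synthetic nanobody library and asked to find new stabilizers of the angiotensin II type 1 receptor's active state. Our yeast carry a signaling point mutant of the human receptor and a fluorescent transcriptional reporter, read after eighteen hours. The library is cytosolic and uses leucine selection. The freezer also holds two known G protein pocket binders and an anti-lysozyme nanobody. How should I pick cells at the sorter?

I'll be selecting on the summed activity of a protein that spends its whole production run beside the candidate binder. That gives the binder two ways to act, by changing the number of copies in service and by changing what each accomplishes. Either can dominate.

Pocket occupancy should reduce signaling per receptor. But yeast often export human receptors badly, and a stabilizer could improve that considerably. If I reasoned from the pocket alone and took dim cells, I could send my best clones to waste.

The known behavior of this receptor favors bright cells. Active-state nanobodies can push stimulated output up twofold to more than tenfold and leave basal output alone, probably by escorting more receptor to the surface. That rests on a few related binders, and other receptors can be inhibited, so I'll let my benchmarks decide.

I'll put all three freezer nanobodies into the library vector and titrate agonist. If the binders enhance, I'll set a bright gate where they are most enriched over the anti-lysozyme control, then relax it to admit twofold enhancers. An agonist-free counter-sort at control baseline should remove constitutive activators. If they inhibit, I'll collect dim cells. Either way, I'll retransform the hits and test them against an unrelated receptor and for an agonist-affinity shift.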